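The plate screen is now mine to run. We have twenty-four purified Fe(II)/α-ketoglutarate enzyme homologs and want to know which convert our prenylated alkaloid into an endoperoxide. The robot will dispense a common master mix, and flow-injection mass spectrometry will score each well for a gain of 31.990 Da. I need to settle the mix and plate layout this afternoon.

Iron stays out of my master mix, so each homolog starts with whatever metal it carried through purification. Excess Fe(II) can rearrange an endoperoxide without changing its mass, and flow injection would score either compound as a hit.

I'll put 100 µM FeSO₄ in duplicate wells only, quench without acid and compare hits by LC retention time. Homologs that need iron get retested with up to one equivalent. This artifact is sparsely documented, so I'll check any peak replacement by treating the unsupplemented product with Fe(II) and ascorbate alone.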